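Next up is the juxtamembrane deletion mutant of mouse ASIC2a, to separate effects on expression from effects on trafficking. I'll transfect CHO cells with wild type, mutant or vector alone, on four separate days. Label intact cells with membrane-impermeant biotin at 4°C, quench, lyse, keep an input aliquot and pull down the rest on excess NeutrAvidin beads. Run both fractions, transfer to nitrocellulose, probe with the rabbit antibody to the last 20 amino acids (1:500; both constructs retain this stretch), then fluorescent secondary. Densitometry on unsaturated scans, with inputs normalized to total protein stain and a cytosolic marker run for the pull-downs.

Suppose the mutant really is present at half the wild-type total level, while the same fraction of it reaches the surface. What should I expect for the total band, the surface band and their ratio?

The obvious expectation is that both bands halve. Half as much channel, with the same fraction reaching the membrane, puts half as much on the surface, and dividing surface by total removes the expression difference.

That could fail if the antibody also recognized another protein at the same position. A constant background would make the mutant's total look higher than half, and if that protein were intracellular, the mutant's surface-to-total ratio would look falsely low. But it would have to co-migrate with ASIC2a and be substantial beside an overexpressed channel. CHO cells have essentially no endogenous ASIC, and the vector-only lanes show any host-protein signal at that position in both fractions. Bands elsewhere on the blot don't enter the measurement. Both constructs also retain the same epitope, so they should be detected about equally after denaturation. There is no reason to expect cross-reactivity to shift this comparison.

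Excess beads and unsaturated fluorescence keep signal proportional to protein, while the total protein stain corrects loading and the cytosolic marker checks that labelling stayed outside the cells. I'll normalize to wild type within each of the four days.

The straightforward expectation holds. The mutant's total band should be about 50% of wild type, its surface band about 50%, and its surface-to-total ratio about 1.0 relative to wild type, indicating reduced expression with no change in the fraction trafficked to the surface.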